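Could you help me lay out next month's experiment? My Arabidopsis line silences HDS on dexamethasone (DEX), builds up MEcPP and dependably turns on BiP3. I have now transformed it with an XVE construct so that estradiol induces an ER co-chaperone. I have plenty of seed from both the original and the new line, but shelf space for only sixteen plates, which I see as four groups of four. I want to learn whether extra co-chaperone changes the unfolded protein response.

Most people would start by giving the new line vehicle, DEX, estradiol or both. The trouble is that every plate with induced co-chaperone also contains estradiol, which can weaken the MEcPP-driven rise in BiP3 and spliced bZIP60 even in plants with no XVE construct. Silencing and MEcPP can look perfectly normal while this happens. You could report protection that isn't there, or overlook a real enhancement.

Since you already know that DEX works, spend the baseline plates on your original line.

| Group | Line | Treatment |
|---|---|---|
| 1 | Original | DEX + estradiol's solvent |
| 2 | Original | DEX + estradiol |
| 3 | New | DEX + estradiol's solvent |
| 4 | New | DEX + estradiol |

Whatever else changes, keep group 2. The suppression is not widely documented or understood, and this group tells you how large it is in your hands. Should you obtain an empty-vector line in the silencing background, use it for groups 1 and 2 to cover XVE activation too.

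Germinate without estradiol, because it can stunt even the original line. Find the smallest dose and briefest treatment that dependably produce the co-chaperone, then treat all sixteen plates together on one schedule.

For each plate, calculate y = Ct(reference) − Ct(BiP3), and average by group to get y1 through y4. The hormone's contribution is y2 − y1, in log2 units. The co-chaperone's is (y4 − y3) − (y2 − y1). Test that as the genotype × estradiol interaction in a two-way ANOVA and give its confidence interval. Similar declines in both lines are no evidence that the co-chaperone did anything.

Verify that HDS is silenced equally throughout, and compare groups 1 and 3 for leakiness or an insertion effect.

You won't learn the induction over baseline or what the protein does without stress, so add solvent-only and estradiol-only plates when a shelf frees up. If estradiol leaves hardly any response, or induction needs prolonged treatment, compare several independent constitutive overexpressors with the original line.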